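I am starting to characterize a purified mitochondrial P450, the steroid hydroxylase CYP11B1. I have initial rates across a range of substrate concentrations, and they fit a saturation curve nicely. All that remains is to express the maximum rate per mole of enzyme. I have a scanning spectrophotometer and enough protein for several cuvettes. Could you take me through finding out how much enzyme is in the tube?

Most people would begin with a dithionite-reduced CO difference spectrum. That counts only enzyme that becomes ferrous and binds CO, and dithionite leaves part of CYP11B1 ferric even when substrate is saturating. The complex is also unstable. No typical shortfall is established, but missing half the enzyme would double your kcat. Use this plan instead.

1. Make two samples of roughly 1 µM enzyme at room temperature in 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cuvettes.
2. Take absolute spectra against a matched enzyme-free blank now and after each addition. Expect a starting peak near 417.5 nm. One near 392 nm suggests that something substrate-like is already bound.
3. Bring the first sample to 400 µM 11-deoxycorticosterone from concentrated DMSO stock. The peak should settle near 392 nm and stay unchanged with more steroid. If a low-spin shoulder persists, look for a competing ligand such as imidazole.
4. Multiply A393 by the dilution factor and divide by 0.096 to get the stock concentration in µM.
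5. Give the second sample 5 mM Cymal-5 and no steroid. This detergent allows the wild-type enzyme to convert fully, although that is not assured for variants.
6. Add a few grains of fresh dithionite, save the spectrum, and gently bubble CO in a fume hood. Scan until the 448 nm peak is maximal.
7. Inspect that absolute spectrum. A remaining 392 nm peak means unreduced enzyme, and a 420 nm bump suggests inactive P420.
8. If conversion is complete, subtract the saved spectrum. The stock concentration in µM is (ΔA450 − ΔA490) × dilution factor / 0.091.
9. Compare the estimates. If reduction stalls or P420 grows, the CO figure is only a minimum, so use the ferric one. It rests on a general P450 coefficient and can include inactive heme, so it requires pure protein that shifts cleanly.

Leave Cymal-5 out of rate measurements, because it may bind like a substrate.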